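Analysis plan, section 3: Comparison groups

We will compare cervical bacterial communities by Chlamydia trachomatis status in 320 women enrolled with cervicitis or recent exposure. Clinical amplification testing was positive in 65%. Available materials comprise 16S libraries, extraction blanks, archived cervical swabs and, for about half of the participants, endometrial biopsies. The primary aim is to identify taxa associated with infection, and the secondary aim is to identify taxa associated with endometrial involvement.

Chlamydial reads in test-negative women will trigger retesting, because a superior detection limit does not protect against sampling misses. We anticipate that most will confirm, although prior evidence is limited.

Before locking groups, we will search all libraries using a database verified to assign the organism. We will compare the discordant proportion with p(1−Se)/[p(1−Se)+(1−p)Sp]. For prevalence p of 0.65, specificity Sp near 1 and clinical sensitivity Se of 0.90–0.98, approximately 4–16% of negatives would be infected. Blanks and plate neighbors will be reviewed for contamination.

Discordant participants will undergo replicate, pathogen-specific qPCR on separately extracted archived swabs and available biopsies. Blanks and women negative by both methods will establish background, and comparable positivity will suspend reclassification.

Otherwise, confirmed participants will be analyzed as infected, with original labels used in a sensitivity analysis. Absent reads will never override a positive test. Endometrial status will be determined separately, and unresolved participants will contribute to the primary aim only. Among infected women, we will check for a moderate positive Spearman correlation between read abundance and qPCR burden.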